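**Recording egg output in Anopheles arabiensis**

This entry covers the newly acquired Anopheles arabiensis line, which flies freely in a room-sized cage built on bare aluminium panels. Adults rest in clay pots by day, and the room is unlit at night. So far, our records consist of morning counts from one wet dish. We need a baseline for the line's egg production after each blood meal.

Morning counts arise from two things: how many eggs females lay and where they put them. The related Anopheles gambiae often lays on shiny floors in large, dark cages, so an unlit dish may give a falsely low baseline. Dim lighting of the dish has limited practical support in that species and needs validating in this one.

1. Two to three days after feeding, cover a wet sponge with filter paper in a 16 cm dish. The sponge prevents drying.
2. Set it by the pots before dusk, so departing females are close to it.
3. **Shine a dim, cool lamp on the dish throughout the night.** Aim it narrowly, since general twilight does not distinguish the dish. Bypass the room timer so the lamp stays on.
4. At dawn, count eggs on the dish and in precleaned floor patches. Multiply patch eggs by floor area divided by sampled area to estimate what the dish missed.
5. Alternate brightness settings, including darkness, because this species may respond differently. If lighting helps, adopt the faintest setting that puts a high share of all eggs on the dish.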